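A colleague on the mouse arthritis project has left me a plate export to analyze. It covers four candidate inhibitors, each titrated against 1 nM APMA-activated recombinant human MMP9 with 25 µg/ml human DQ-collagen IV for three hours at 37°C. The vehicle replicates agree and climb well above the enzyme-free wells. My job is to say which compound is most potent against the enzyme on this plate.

These readings come from the enzyme cutting heavily labeled collagen, which separates the dyes and lets them fluoresce. An inhibitor slows that rise, so I need clear cleavage in the vehicle wells before I calculate anything.

The project's name makes me check which enzyme was used. Mouse MMP9 at 1 nM reportedly leaves human DQ-collagen IV at background even when it is active, although the evidence is slight. With that enzyme I would want gelatin or a peptide. This plate used human MMP9, however, and the vehicle wells show the expected digestion. I can analyze it as it stands.

I will take slopes over the same linear interval in every well and average the blanks and the vehicle controls separately. For each dose, percent inhibition is 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. Then I will fit the four dose-response curves, check that the doses span each midpoint, and order the compounds by IC50. My summary will give these as potencies against human MMP9 on human collagen IV.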